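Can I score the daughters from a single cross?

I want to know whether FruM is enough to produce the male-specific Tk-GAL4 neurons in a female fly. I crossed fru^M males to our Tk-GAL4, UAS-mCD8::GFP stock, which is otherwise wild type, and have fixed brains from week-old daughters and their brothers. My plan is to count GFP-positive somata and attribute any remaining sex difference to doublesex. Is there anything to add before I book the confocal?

Best answer: Add fru^M/fru^4-40 females, and base the sufficiency test on them. Your daughters are fru^M/+, a genotype that specifies these neurons only incompletely. Over the fru^4-40 deficiency, the same single fru^M copy gives the male number, about five to six per hemibrain, with male-like gross morphology. Your plan could therefore blame doublesex for an effect of the second fru allele. The mechanism is unknown, since both kinds of female have one FruM-producing copy.

Put fru^4-40 into your reporter stock, recombining it with third-chromosome transgenes if necessary, and cross to fru^M again. Collect +/+, +/fru^4-40 and fru^M/fru^4-40 males and females without fru^M as controls. Your fixed brains can serve as a separate pilot to measure the heterozygote shortfall.

Identify cells by projections and FruM staining, record faint ones, and compare counts per hemibrain by ANOVA with Tukey's test. If you need narrower labeling, choose Otd-nls:FLPo, because fru^FLP is itself a hypomorphic fru allele. Doublesex becomes a stronger candidate if females still fall short over the deficiency.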